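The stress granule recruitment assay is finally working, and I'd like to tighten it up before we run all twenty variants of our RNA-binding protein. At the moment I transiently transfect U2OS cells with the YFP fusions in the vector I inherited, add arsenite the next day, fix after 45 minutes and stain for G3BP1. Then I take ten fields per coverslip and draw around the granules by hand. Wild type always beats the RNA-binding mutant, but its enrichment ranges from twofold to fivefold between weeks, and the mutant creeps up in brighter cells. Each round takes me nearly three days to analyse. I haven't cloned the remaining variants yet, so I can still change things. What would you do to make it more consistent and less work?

I'd move to stable, inducible expression and automate the analysis before cloning the rest. Variable expression is probably your main problem, since the mutant's recruitment already tracks brightness, and overexpression can itself drive granule formation.

Use a doxycycline-inducible lentiviral vector at low multiplicity and keep selected pools, or use Flp-In T-REx U2OS cells if you can get them. Check the inherited YFP too, because ordinary EYFP dimerises weakly and can promote recruitment. Use a version carrying A206K, or mEGFP. Pilot wild type and the mutant with about 10 to 1,000 ng/mL doxycycline for 24 hours, and choose a dose giving roughly endogenous levels. If stable lines are impractical, use a weaker promoter and less plasmid, topped up with carrier DNA.

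Switch to glass-bottomed 96-well plates at about 70% confluence. Keep your 45 minutes, with a fixed arsenite dose, typically 0.5 mM from a single stock, and fix in 4% formaldehyde for 15 minutes. Put wild type, the binding mutant, fluorophore alone and unstressed wells on every plate. Choose fields automatically or on DAPI, with constant, non-saturating exposures.

In CellProfiler, segment nuclei, cells and granules, defining granules from G3BP1 only so that weakly recruited variants are measured fairly. A far-red secondary keeps YFP bleed-through out of that mask. For each cell, divide background-subtracted mean YFP in granules by that in the remaining cytoplasm, and compare variants within the same brightness window. Record granule number and area as well, since some variants may alter assembly.

Aim for at least 100 cells per variant in each of three independent experiments, treating experiments as the replicates. Report both raw ratios and values normalised to that plate's wild type.

Build the pipeline on your existing images first, checking it against your hand-drawn outlines. If matching brightness brings the weeks together, expression was the culprit. If it doesn't, look at background subtraction, cell density and the arsenite.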